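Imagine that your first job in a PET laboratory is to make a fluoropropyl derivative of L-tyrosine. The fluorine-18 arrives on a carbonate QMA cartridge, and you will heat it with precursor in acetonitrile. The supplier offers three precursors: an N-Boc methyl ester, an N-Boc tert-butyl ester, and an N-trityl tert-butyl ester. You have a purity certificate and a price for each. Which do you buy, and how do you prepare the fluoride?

Buy the third, because that choice largely decides whether you still have L-tyrosine's configuration afterward. Hot base removes the alpha proton, and it can return on either face. With Boc and methyl, expect something close to a racemate. With Boc and tert-butyl, expect a modest loss. Trityl with tert-butyl can survive even hydroxide almost untouched, probably because the proton is harder to reach and less acidic. Take that order as a guide, since ring substituents and conditions may also contribute.

Now, you may hope to rescue the methyl ester by eluting with neutral tetrabutylammonium tosylate. But remember what an ion exchanger does. Tosylate goes on, basic anions come off, and you gain very little. What about treating the resin with bicarbonate first? The eluate becomes more basic still. Rinse with water alone, 2 mL for a 46 mg cartridge.

Then prove what you made. Show that your chiral column separates a racemic standard, and inject precursor and product. Their peak areas give the enantiomeric excess, 100 × (S − R)/(S + R). A big fall sends you back to the protecting groups.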